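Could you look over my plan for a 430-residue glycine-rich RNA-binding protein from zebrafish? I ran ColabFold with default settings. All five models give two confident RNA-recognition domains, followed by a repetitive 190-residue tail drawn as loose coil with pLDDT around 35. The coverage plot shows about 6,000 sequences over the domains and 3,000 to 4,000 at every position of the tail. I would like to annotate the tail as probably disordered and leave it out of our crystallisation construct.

Go ahead with both. A coil in glycine-rich repeats can mislead when ColabFold's MMseqs2 search aligns the globular domains but leaves the repeats almost uncovered. In that case, a Jackhmmer search may recover far more sequences and change the prediction. Your tail already has thousands of sequences at every position, so missing alignment depth does not explain its coil, and another search is unlikely to help.

1. Use the pLDDT trace and predicted aligned error to locate the end of the second domain.
2. End the construct a few residues beyond it, taking care not to cut a terminal helix. Trying two or three nearby endpoints is sensible.
3. Express the constructs, and check by size-exclusion chromatography that they are homogeneous before setting up crystallisation screens.
4. Annotate the tail as predicted to be disordered, and give the search settings, alignment depth and pLDDT.

Some repeats really are disordered, and that is the reasonable reading here. It remains a prediction, but it is enough to justify your construct.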